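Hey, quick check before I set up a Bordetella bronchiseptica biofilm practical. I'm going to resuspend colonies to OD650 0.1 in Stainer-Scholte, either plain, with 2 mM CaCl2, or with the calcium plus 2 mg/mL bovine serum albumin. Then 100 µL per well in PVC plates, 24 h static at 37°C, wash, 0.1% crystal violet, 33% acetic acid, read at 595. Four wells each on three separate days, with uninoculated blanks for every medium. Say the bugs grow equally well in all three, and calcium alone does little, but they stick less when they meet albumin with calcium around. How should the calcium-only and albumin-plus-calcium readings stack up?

A bacterium lifted from a colony arrives in the well carrying the adhesins it made on the plate. Within minutes, any albumin present begins coating the PVC, so the cell meets a different surface as well as a different medium. Over the following hours it divides and repeatedly contacts the wall. With calcium alone it attaches about as usual, whereas with albumin and calcium it more often stays suspended. At the wash, suspended and loosely held cells leave, and only attached material meets the dye. Since growth is equal, poorer sticking means less stain.

Could the cell escape that influence before 24 hours? It stays at 37°C in the same medium, and is unlikely to consume much of the albumin or exhaust the calcium. Washing removes the supplements, but it also removes the unattached cells, leaving no opportunity to catch up.

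The cell also encounters whatever accompanies the albumin, such as bound fatty acids, and these might contribute to the inhibition. That would matter when identifying the active molecule, but reduced attachment gives the same ordering whichever component causes it.

Finally, adsorbed albumin or a little calcium phosphate deposit could retain dye. To reverse the result, this would have to replace all the signal lost with the bacteria. A thin protein film holds little dye compared with a biofilm, and the matched blanks subtract most such background.

The calcium-only wells should therefore give the higher blank-corrected A595, close to plain Stainer-Scholte, and the albumin-plus-calcium wells should read lower than both. The size of the gap will depend on how strongly attachment falls.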